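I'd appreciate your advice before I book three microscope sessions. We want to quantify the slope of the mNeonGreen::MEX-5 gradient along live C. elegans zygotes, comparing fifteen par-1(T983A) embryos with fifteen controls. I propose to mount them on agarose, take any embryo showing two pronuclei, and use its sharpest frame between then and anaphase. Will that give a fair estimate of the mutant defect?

I would change both the entry rule and the choice of frame. This mutant can give variable results when compressed on agarose, and treating controls alike is no assurance against that. Its gradient also gets weaker through mitosis, so use pronuclear meeting throughout.

Spend session one mounting both genotypes before and during migration, each with and without spacers thicker than an embryo. Compare the slopes' means and spreads, extending the pilot if numbers are thin. This shows whether any discrepancy follows the pad or follows early preparation on either mount.

If early embryos stand apart, late mounting is the first thing worth attempting. Dissect in M9, use 2% pads at 20°C, and stage in transmitted light the instant the coverslip is down. Your two-pronuclei rule admits embryos that have not begun migration, so require the maternal pronucleus to be advancing toward the paternal one already. Exclude younger or uncertain cases in both strains before seeing fluorescence, and don't let them ripen on the slide.

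For the remaining sessions, keep early mounting if it proves harmless, try spacers if pads affect late embryos, and otherwise mount everything late.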